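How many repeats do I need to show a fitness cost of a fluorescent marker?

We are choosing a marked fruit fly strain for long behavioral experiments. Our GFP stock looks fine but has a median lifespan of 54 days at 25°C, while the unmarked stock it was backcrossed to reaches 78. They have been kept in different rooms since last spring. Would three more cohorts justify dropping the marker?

**Best answer:** Adding cohorts is customary, but each inherits its stock's infections. Nora virus is widespread, often symptomless, and may remove around a third of lifespan, although estimates are uncertain. Your 54 days fits that possibility.

Check three-week-old or older flies from both rooms by RT-qPCR. If you find virus, treat eggs from both stocks with 3% bleach for three minutes and rinse twice. Rear them on fresh food, away from untested feces, for two generations. Clean stocks get reinfected, so test again before and during each new cohort. Suspect GFP only if the deficit remains.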